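Can two supposedly identical laboratory stocks be trusted to behave alike? In fission yeast, certain genes favour their own inheritance by poisoning spores that lack them. During routine crosses, a related gene can become an antidote, probably by copying part of the poisoner's sequence. A stock carrying it makes an active gene look feeble.

The general point is that a stock's label says little about its unexamined genes, whose effects get attributed to whatever we introduced.

**Exercise**

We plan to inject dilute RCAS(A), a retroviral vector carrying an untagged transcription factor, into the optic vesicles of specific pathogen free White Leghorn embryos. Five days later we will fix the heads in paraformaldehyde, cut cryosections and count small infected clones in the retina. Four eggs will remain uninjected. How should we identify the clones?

**Solution**

The eggs, like the yeast, are being trusted on their label. The counterpart of the hidden antidote is an inherited provirus, a relative of the vector already in the chicken genome. Whereas the antidote conceals activity, the provirus adds some: it can make the Gag proteins p19 and p27, the customary infection markers, and inflate the count.

Such staining is common in certified embryos, varies within a flock, and includes columns of two or three cells that resemble clones. If a third of embryos stain, all four controls will still be negative about one time in five.

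Identify clones by the vector's subgroup A envelope, because the inherited loci are subgroup E. Apply chicken anti-A serum overnight at 4°C, starting at 1:5000, and detect with fluorescent anti-IgY. Validate it on infected, uninjected and secondary-only sections. Without serum, hybridize a probe to the subgroup-specific regions of gp85.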